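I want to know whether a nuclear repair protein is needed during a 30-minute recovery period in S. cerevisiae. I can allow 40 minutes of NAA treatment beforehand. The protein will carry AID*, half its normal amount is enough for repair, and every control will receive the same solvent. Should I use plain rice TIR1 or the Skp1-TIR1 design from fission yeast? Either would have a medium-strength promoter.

Solvent effects on repair would be most people's concern, but your matched controls cover them. I would look harder at staking a short deadline on a modification that proved itself in a different species. Benefits need not survive such a move, even when the reasoning behind them sounds universal.

Attaching Skp1 ought to help assemble the ligase, and it does improve depletion in fission yeast. If it lagged in your cells, though, protein would remain throughout recovery, repair would proceed, and you could wrongly call the protein dispensable.

In budding yeast it does lag, for reasons that are unknown. Nuclear reporters take roughly two hours to clear with the fusion and roughly 20 minutes with plain TIR1. The fusion leaves the starting level nearly intact, while plain TIR1 removes about 30% before any auxin is added. That would still leave you above half, so choose plain TIR1.

Your protein may differ from a reporter, so first check that the uninduced strain repairs as well as an untagged one. Then add 1 mM NAA in early log phase and blot samples taken every five minutes, to confirm that the protein is gone before recovery begins.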